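A sample whose components remain free to react or regroup keeps changing in storage, so a test describes it only at the age tested.

Some purified proteins, for example, slowly exchange between single molecules and pairs at 4 °C. A fraction that grows crystals when newly separated can lose that ability as it returns to a mixture in the refrigerator.

Similarly, water extracts of dried blood can gain the metabolite NAD+ while frozen, probably through enzymes that survive drying. A reassuring reading from an old extract cannot establish that the donor had enough.

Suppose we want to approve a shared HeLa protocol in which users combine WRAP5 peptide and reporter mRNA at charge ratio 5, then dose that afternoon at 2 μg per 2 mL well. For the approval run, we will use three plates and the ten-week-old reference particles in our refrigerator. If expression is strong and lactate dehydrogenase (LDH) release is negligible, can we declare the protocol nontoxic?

We cannot, because a long-held mixture would be standing in for a new one. Like the protein fraction, it has had time to rearrange, probably losing harmful free peptide, and like the extract, it could reassure us falsely. Users would meet damage that our test missed.

Age is part of a WRAP5 formulation. Fresh particles at this dose cause roughly 20–40% of maximal LDH release, but those stored mixed at 4 °C for 30–90 days cause very little and still express well. The evidence is modest. Unlike the blood analyst, we can put the change to use.

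1. Run reference and fresh particles on the same plate and blot, with untreated and fully lysed controls.
2. For same-day mixing, specify 1 μg per 2 mL well if expression suffices.
3. If 2 μg is necessary, specify 30–90 days of storage after mixing, provided the comparison confirms lower toxicity and adequate expression.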